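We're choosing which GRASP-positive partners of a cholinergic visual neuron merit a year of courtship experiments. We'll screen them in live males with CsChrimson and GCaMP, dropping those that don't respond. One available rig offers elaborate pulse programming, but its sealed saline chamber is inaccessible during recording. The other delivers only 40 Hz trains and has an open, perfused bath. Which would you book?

Consider what dropping a candidate assumes: that an input will show itself regardless of what else is acting on the recipient. In any system with active restraints, a route can be intact yet held shut during the test. Inhibition in a mounted fly's brain can do just this, keeping a target's calcium flat through a range of pulse patterns. Elaborate programming could therefore give you several versions of one false negative, and cost you a partner worth studying.

Book the rig with the open bath. Record in saline, and for each silent partner wash in 150 µM picrotoxin and 50 µM CGP54626 for 15 minutes. Repeat the trains in that solution while imaging dendrites at the contact, and also try 300 µM picrotoxin, which can enlarge the response. Expect spontaneous transients once inhibition is blocked, and run males lacking the driver through the same solutions. Shortlist partners whose responses track the stimulus and exceed those controls, noting which ones needed the drugs.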